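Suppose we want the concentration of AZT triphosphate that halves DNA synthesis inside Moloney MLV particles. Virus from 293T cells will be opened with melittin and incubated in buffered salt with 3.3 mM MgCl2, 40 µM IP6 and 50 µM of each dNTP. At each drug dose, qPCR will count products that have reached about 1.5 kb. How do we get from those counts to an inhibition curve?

First add 6.7 mM ATP to every reaction. The reason follows from what the counts contain.

Each count, C, is background DNA, B, plus newly made DNA. A tube without dNTPs measures B. The activity remaining at dose d is therefore

f(d) = [C(d) − B] / [C(0) − B].

This ratio is useful only when the drug-free count, C(0), greatly exceeds B. Since the polymerase builds DNA from dNTPs, the proposed mix looks sufficient for that. In this buffer, however, efficient synthesis inside particles also requires millimolar ribonucleotides. Without them, 1.5 kb products nearly vanish. The denominator shrinks toward zero, and small counting errors become large errors in f.

ATP at 6.7 mM restores the denominator, as does the same concentration of CTP. Merely preserving cores does not: GTP, UTP and extra IP6 all stabilize them without giving full synthesis.

So keep IP6 at 40 µM, hold ATP constant across doses, and report the dose at which f equals 0.5, together with the ATP and dNTP concentrations.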